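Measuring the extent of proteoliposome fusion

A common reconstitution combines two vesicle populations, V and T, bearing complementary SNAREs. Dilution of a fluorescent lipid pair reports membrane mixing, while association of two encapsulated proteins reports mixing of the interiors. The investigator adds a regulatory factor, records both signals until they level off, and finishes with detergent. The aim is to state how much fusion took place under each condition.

Measure every reaction in both labeling orientations. An amplitude can depend strongly on which population holds which probes, notably when synaptotagmin-1 C2AB and calcium stimulate neuronal SNAREs. Replication and leakage protection leave this dependence hidden.

1. Make two reciprocal pairs. Label V1 and T2 with Marina Blue-PE and NBD-PE, each at 1.5 mol%, and encapsulate Cy5-streptavidin. Encapsulate biotin-phycoerythrin in T1 and V2.
2. Begin symmetrically, using 1:600 protein:lipid, 0.25 mM lipid per population and 4 µM of either content probe during loading.
3. Verify that corresponding batches agree in size, lipid concentration, protein incorporation and spectra, both intact and solubilized. Mismatched batches can imitate an orientation effect.
4. Record V1 + T1 and V2 + T2 side by side under all conditions, and repeat with fresh preparations. Add 5 µM external unlabeled streptavidin, leaving it out when calibrating the content signal with detergent.
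5. Where possible, include an efficient reference, such as Munc18-1, Munc13-1, NSF and αSNAP together, for which little asymmetry is expected.
6. Determine FRET efficiency at several dye densities in each membrane type. It is E = 1 − F/F₀, where F and F₀ are dilution-corrected donor intensities before and after detergent. One round of equal-sized fusion from density x yields [E(x) − E(x/2)]/E(x) after baseline subtraction and normalization, or roughly 15–20% at 1.5 mol%.
7. Titrate each content probe into the other. The response is unequal: Cy5-streptavidin saturates near equimolarity, whereas phycoerythrin may still increase the signal at fourfold excess.

Present the orientations individually. A gap exceeding preparation variability disqualifies both values, and their average, as extents of fusion. It suggests lipid transfer or uneven vesicle participation, though these explanations remain unproven. Agreement supports fusion when accompanied by content mixing and calibration.

Evidence for content asymmetry is limited to one probe pair with neuronal SNAREs, and lipid composition may matter. Each system therefore needs its own comparison.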